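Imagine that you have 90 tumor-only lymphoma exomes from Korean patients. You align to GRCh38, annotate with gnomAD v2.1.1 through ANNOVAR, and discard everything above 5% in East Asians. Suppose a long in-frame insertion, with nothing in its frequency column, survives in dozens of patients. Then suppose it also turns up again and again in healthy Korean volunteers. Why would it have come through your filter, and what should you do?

Look at that empty column, and at the old release paired with GRCh38. Your filter never found this insertion to be rare. It found no number and let it through. An older gnomAD annotation can miss very common alleles, leaving polymorphisms that look like recurrent cancer mutations.

The direct evidence is narrow, resting on one insertion in LNP1. As for why, any database can lack an allele because it was uncovered, uncalled or represented differently. Conversion between genome builds may contribute here, but that is a guess.

So, first, normalize your variants and reannotate with v4.0 or later, keeping blanks separate from zeros. This is the big step. In data like yours, it can remove about a quarter more distinct coding and splice variants, though that doesn't establish better accuracy.

Second, filter anything above 5% in East Asians in gnomAD exomes, gnomAD genomes, ExAC or 1000 Genomes, or in the Korean panel KOVA 2. Expect a modest further reduction.

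Third, tag what you remove so you can get it back, and protect known somatic hotspots. About half the removals can be uncommon in a small set of local normals, which doesn't make them somatic.

Fourth, look up the highly recurrent survivors, and recheck your shortlist in another panel, such as KRGDB, again at 5%.

Fifth, put comparable normals through the same pipeline, and flag candidates when more than half their carriers have allele fractions of 40–60%. That means only possibly germline. Confirmation takes matched normals.

Finally, compare the two annotations of your calls and inspect what is newly removed. If a variant is quality-flagged, sparsely genotyped or common only in exomes, review it as a possible artifact. If your insertion passes quality filters and is common in genomes or those healthy volunteers, rerun the analysis without it.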